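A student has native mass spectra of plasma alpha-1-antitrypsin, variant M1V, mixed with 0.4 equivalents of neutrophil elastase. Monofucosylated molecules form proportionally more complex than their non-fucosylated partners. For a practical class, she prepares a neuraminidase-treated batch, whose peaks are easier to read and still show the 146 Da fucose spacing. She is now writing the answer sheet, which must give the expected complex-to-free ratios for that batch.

**Question 1. Should the answer sheet favor the fucosylated form?**

No. It should give matching mono- and non-fucosylated forms one expected ratio. Their difference disappears on desialylation, so copying her earlier values would overpredict the fucosylated form's relative binding.

**Question 2. How can the advantage vanish while the fucose remains?**

Core fucose at Asn271 (precursor numbering) appears to reposition the glycan's arms, whose sialylated tips can reach the reactive center loop. Neuraminidase clips those tips. This mechanism is inferred from simulations, although the loss of the effect is measurable.

**Question 3. How should she verify the expectation?**

She should give untreated and fully digested aliquots the same elastase dose in at least three independent experiments. For peaks differing by one fucose, she calculates R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated). One reference suffices if F and its uncertainty lie within assay tolerance of one. A higher F after digestion calls for checking residual sialic acid and adducts. Any other protein or variant needs its own comparison.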